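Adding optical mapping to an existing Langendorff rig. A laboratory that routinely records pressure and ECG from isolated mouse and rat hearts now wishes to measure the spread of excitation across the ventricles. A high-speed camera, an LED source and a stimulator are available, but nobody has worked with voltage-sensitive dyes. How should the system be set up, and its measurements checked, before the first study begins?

Start with di-4-ANEPPS and blebbistatin, and validate on about five healthy hearts.

1. Excite near 530 nm and collect through a 600 nm long-pass filter. Use at least 1 kHz for rats and 2 kHz for mice.
2. Image a ruler, check for light flicker, and record camera, stimulus and ECG timing together.
3. At 37 °C, stop motion with 5 to 10 µM blebbistatin, mixed into warm buffer. Record contractile pressure beforehand.
4. Slowly load 5 µM dye until upstrokes are clear, illuminating only during recordings.
5. Pace at twice threshold. Expect elliptical spread, roughly 50 to 70 cm/s along fibres and half that across.
6. Time activation at the steepest upstroke, checking against unipolar electrograms on each ventricle. Mouse right ventricular upstrokes can have a slow second phase, probably septal, which particularly delays half-amplitude timing.
7. Confirm that velocity holds within about 10% for an hour and falls with flecainide, then fix the analysis settings.

If calcium imaging is planned, choose RH237, which pairs with Rhod-2.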